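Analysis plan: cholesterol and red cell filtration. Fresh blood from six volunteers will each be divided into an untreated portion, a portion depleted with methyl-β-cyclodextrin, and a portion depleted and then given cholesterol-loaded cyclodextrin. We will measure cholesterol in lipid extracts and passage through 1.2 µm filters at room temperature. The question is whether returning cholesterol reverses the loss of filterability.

Repletion will be classified before filtration is analysed. Extracts cannot settle this, because content can recover fully while cholesterol-enriched rim domains remain absent and cells still filter poorly.

Live cells from every portion will therefore be labelled with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), washed and imaged confocally, with spreading time held constant. BODIPY-sphingomyelin will identify central domains in a parallel aliquot.

The three verification endpoints are cholesterol content, domains per visible face, and rim fraction, defined as rim domains divided by all domains. Tolerances will be fixed in advance from untreated replicates, as no validated cutoff exists.

Repletion will count as complete only if all three match the volunteer's untreated cells. Samples regaining only content and central domains will be reported in those terms. Their poor filtration will not be taken as excluding cholesterol or proving nonspecific damage. If haemolysis, volume and shape are normal, they will serve to separate amount from organization. We will not claim that rim domains cause deformability, which remains unproven.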